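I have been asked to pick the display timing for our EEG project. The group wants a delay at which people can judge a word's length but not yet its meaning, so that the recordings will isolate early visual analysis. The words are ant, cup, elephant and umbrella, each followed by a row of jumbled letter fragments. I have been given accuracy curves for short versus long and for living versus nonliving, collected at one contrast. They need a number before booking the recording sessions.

I should match the words' detectability before choosing any delay. If ant and cup vanish more often, answering "short" to apparent blanks boosts length accuracy without helping meaning. These curves could then send us recording a processing stage that is really guessing.

I'll run word-or-blank trials, half blank, and calculate each word's d′ = z(hits) − z(false alarms) per person at intermediate delays. Then I'll adjust individual contrasts until detection agrees, retesting because the remedy is unproven. With those settings fixed, I'll remeasure both curves and name a delay only if the gap survives.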